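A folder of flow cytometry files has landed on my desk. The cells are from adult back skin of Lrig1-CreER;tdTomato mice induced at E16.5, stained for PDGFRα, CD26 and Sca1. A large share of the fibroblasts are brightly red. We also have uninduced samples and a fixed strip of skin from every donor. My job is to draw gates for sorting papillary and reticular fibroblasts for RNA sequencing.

The easy scheme would call red cells papillary and the rest reticular. But this much label suggests efficient induction, which also marks many dermal sheath cells, reticular fibroblasts and the odd Sca1+ cell in the fat layer. Dissociation erases position, so all of those would enter my "papillary" tube. Even sparse induction would give me mainly arrector pili and dermal papilla.

I will therefore section the fixed strips first, confirm matching hair cycle stages, and calculate red PDGFRα+ cells over total PDGFRα+ cells per compartment and donor, keeping the sheath separate. The reticular contribution is too poorly established to borrow a figure.

On the cytometer, I will gate live PDGFRα+ singlets, set the reporter threshold using uninduced samples, and plot tdTomato against Sca1 to identify lower dermal cells. Double positives are plausible and deserve their own tube. CD26 cannot rescue a papillary gate, because most adult reticular fibroblasts carry it.

I will name the samples by their markers. If we need to contrast lineages, we should add an E16.5 Dlk1-CreER cohort.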